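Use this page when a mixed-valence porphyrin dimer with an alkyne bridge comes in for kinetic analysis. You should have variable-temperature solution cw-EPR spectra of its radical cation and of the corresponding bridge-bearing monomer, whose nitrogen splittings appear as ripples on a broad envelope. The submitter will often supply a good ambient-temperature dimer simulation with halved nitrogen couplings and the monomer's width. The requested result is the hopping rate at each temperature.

1. Do not infer negligible protons or fast-limit exchange from that simulation. Proton averaging may offset exchange broadening, and nitrogen-only models can still fail.
2. Measure proton couplings by frozen-solution ENDOR, because the cw lines conceal them.
3. Exchange the largest isotropic couplings alongside nitrogen, because hopping averages both.
4. Refit the monomer's residual width at each temperature with this model at negligible exchange, or protons will count twice.
5. Fix those widths and fit only the dimer's rate.
6. Compare with fits omitting protons, because evidence on the bias remains slight.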